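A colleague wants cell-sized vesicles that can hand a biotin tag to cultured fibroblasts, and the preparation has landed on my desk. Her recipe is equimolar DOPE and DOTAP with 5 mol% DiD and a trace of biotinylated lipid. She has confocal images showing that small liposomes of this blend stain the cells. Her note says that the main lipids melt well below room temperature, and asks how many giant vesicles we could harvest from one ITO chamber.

Her melting points tell me that the chains are fluid, but I also need the whole blend to form separable bilayers. At 5 mol%, a carbocyanine such as DiD encourages nonlamellar connections in DOPE/DOTAP from around 20 °C upward. I would expect almost no usable harvest on the bench, and neither plasma treatment nor a stronger field is likely to rescue it.

So I will electroform the dried film in 150 mM sucrose for three hours at 2 to 4 °C, measured at the chamber. I will use plasma-cleaned slides and tune the amplitude upward from our DOPC setting only in chilled runs. For the count, I will move the sample into osmotically matched glucose over avidin-coated glass and score what has sunk after half an hour at 20 °C.

Cooling is an empirical remedy, and I do not know what the biotin lipid changes. I will therefore swell a matching film at room temperature, with the same field and prior thermal history, before promising her a yield.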